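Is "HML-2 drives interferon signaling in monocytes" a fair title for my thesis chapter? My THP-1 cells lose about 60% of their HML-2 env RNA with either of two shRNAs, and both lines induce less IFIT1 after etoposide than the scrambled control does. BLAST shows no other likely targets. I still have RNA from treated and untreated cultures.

It is premature. Other endogenous retroviruses may have dropped too, possibly because weaker interferon or NF-κB signaling quiets their promoters. Neither BLAST nor a second hairpin excludes that. It is sparsely documented, but easy to check.

Test your stored RNA for about five expressed families, regardless of homology. HERV9NC, HERV4 and HERVK3 are sensible starters. Work out 2^(−ΔΔCt) versus reference genes and scrambled cells. If they fall, write "Targeting HML-2 lowers several retroviral families and interferon signaling." If their confidence intervals exclude appreciable losses, report specificity among those families only.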